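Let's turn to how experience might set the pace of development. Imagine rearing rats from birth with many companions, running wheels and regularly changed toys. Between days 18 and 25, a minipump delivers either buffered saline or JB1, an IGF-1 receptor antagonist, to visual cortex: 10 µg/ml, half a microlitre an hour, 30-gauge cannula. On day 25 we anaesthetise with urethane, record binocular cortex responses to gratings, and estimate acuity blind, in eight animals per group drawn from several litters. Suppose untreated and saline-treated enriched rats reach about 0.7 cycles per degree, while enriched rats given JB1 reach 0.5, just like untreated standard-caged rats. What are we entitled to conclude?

The evoked response reflects summed synaptic currents, and acuity is estimated from the spatial frequency at which it vanishes. A damaged cortex could therefore yield a low value even if IGF-1 had no role. Surgery and fluid delivery are already accounted for, because saline-treated rats match untreated enriched rats.

That leaves toxicity from JB1 itself. The pump delivers 5 ng an hour, under a microgram of peptide across the week, further diluted in tissue, which makes widespread neuronal loss unlikely. Uniformly weaker responses would also leave an extrapolated acuity limit largely unchanged. To mimic the result, damage would have to remove fine-grating responses preferentially or bury them in noise, and happen to stop at the standard-caged value. That is possible but less economical than loss of the enrichment gain. Normal amplitudes and latencies for coarse gratings, available in the same recordings, would check it directly.

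A separate question is whether IGF-1 also supports ordinary maturation. If so, JB1 would lower acuity in standard-caged rats too. That group would be needed to claim a role exclusive to enrichment, but enriched animals can depend on the pathway either way.

The reasonable conclusion is that cortical IGF-1 receptor signalling during days 18 to 25 is needed for enriched rats to show their acuity advantage of about 0.2 cycles per degree at day 25. This supports IGF-1 as a mediator of the accelerated development, without establishing that enrichment raises IGF-1, that IGF-1 alone suffices, or that adult acuity changes.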